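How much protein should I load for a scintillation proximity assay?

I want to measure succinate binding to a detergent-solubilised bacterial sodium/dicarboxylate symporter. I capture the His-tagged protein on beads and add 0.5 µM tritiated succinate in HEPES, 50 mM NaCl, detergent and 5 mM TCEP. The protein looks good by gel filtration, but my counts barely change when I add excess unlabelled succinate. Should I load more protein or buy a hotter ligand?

Best answer: Change the reductant before doing either. TCEP has three carboxylates on flexible arms, and you have 10,000 times more of it than succinate. It looks too big for the site, but such sites appear to need just two suitably spaced carboxylates, with the remainder pointing into solvent. If TCEP occupies your protein, unlabelled succinate has little label to displace, and any extra protein will be blocked too.

Exchange the protein into reductant-free buffer. If it needs a reductant, try β-mercaptoethanol, provided your beads tolerate it, or no more than 0.5 mM TCEP. Then add back neutralised TCEP at 0, 0.1, 0.5, 2 and 5 mM, with protein-free beads at every point. Keep pH, sodium and potassium constant, since TCEP hydrochloride is acidic and neutralising it adds cations. Work at a level that leaves specific binding unchanged.

If TCEP suppresses binding and equimolar β-mercaptoethanol does not, reduction alone is an unlikely explanation. The evidence for this interference comes from a single transporter and the binding mode is unknown, so let your own titration set the limit.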